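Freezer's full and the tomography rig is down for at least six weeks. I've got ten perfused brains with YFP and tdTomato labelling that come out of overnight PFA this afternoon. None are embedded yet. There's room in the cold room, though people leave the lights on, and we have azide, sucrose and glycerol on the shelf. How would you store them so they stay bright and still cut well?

Keep them unembedded in PBS with azide, in the dark at 4 °C. YFP and tdTomato generally hold up well for a couple of months this way, so you don't need the freezer.

1. Take them out of PFA this afternoon, since prolonged fixation dims the proteins and raises autofluorescence.
2. Wash three times in plenty of cold PBS, for 30 to 60 minutes each with gentle rocking. Another change tomorrow helps remove residual fixative.
3. Put each brain in a full 15 or 50 ml tube of PBS with 0.02 to 0.05% sodium azide. Check that the pH is about 7.4, because YFP dims in acid. Azide is toxic, so keep it away from acids and collect the waste.
4. Wrap the tubes in foil and put them in a labelled, opaque box, away from the cooling unit where they might freeze. The room lights then won't matter.
5. Check them every couple of weeks, and replace the buffer monthly, or immediately if it clouds.
6. Once the rig is working, rinse overnight in your usual embedding buffer and embed a day or so before imaging. Blocks stored for weeks can grip the tissue less well.

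I would leave the sucrose and glycerol on the shelf. They protect against freezing, which you aren't doing, and they change the tissue's volume, optical properties and handling, so they would need thorough washing out before embedding.

If the delay stretches to many months and you find space at minus 20 °C, equilibrating in sucrose and moving to a standard ethylene glycol cryoprotectant is a reasonable alternative. If you need results sooner and can do without the intact volume, cut one brain on an ordinary vibratome and image the sections.

Treat all ten alike, and mix the experimental groups in the imaging order so that storage time cannot masquerade as a difference in brightness. Run the least precious brain first to check cutting on the repaired rig.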